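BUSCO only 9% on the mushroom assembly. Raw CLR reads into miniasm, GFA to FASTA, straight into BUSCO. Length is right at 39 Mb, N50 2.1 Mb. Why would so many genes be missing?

The genes are almost certainly there, but unreadable. Miniasm has no consensus step, so its contigs retain the raw CLR error rate of roughly 10 to 15%. Most errors are indels, which shift reading frames and defeat BUSCO's gene prediction. The assembly needs polishing:

1. Map the raw reads to the contigs with minimap2 -x map-pb.
2. Run Racon with the reads, alignments and contigs. Do two or three rounds, remapping to the new contigs each time.
3. If you have the subread BAMs, follow with pbmm2 and Arrow. If you have Illumina reads from the same strain, finish with Pilon or POLCA for the remaining indels.
4. Rerun BUSCO in genome mode with agaricomycetes or basidiomycota as the lineage.

Check BUSCO after the first Racon round, since a large jump confirms the diagnosis. With decent coverage, I'd expect around 90% or better after full polishing. If it barely moves, check the lineage setting and BLAST a few contig segments to confirm that they're your fungus.

Alternatively, run Flye with --pacbio-raw, which includes polishing and should take only a few hours at this size.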